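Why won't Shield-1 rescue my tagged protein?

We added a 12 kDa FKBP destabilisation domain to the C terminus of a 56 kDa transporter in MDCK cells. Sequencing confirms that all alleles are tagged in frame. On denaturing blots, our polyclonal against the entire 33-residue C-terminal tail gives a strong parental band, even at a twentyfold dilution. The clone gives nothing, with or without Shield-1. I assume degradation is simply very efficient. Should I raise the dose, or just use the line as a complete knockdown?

Reprobe with an antibody against a region away from the tail before doing either. Even a polyclonal can depend almost entirely on an epitope that includes the free carboxyl end. Fusion removes that end although every residue remains, and denaturing cannot restore it. How often this happens is unknown, but your parental dilution cannot exclude it because that lysate contains no fusion.

Run parental and tagged cells, each with and without Shield-1, on duplicate blots, one for each antibody. Look for a band near 68 kDa in the clone with Shield-1. If only the new antibody detects it, your serum is blind to the fusion and is useful only for spotting residual native transporter. If neither does, you have not confirmed expression.

Once you can see the fusion, calculate depletion as 1 − (signal without Shield-1 / signal with Shield-1), using loading-normalised values in the linear range. Dilute stabilised clone lysate to establish the detection limit. Claim knockdown only if that band falls, since the transporter could be abundant under both conditions.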